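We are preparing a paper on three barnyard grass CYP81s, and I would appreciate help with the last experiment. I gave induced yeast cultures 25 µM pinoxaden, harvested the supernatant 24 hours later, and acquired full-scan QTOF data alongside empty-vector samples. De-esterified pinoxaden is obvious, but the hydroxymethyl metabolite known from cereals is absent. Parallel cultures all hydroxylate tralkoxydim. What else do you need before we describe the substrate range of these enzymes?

Before describing them as inactive toward pinoxaden, reopen your files and extract m/z 347.160. This is the carboxylic acid, the product I would expect after 24 hours. The hydroxymethyl compound can oxidize to an aldehyde and then, effectively irreversibly, to the acid. Even with yeast reductases pushing back, there may be no alcohol left to see.

I would work in this order.

1. Use your hydrolyzed parent at 317.186 to check mass accuracy. Overlay the acid trace with 333.181 for the alcohol and 331.165 for the aldehyde in every sample.
2. Inspect the traces by eye. The acid could be hundreds of times weaker than your hydroxy-tralkoxydim peak, so automatic peak picking may skip it.
3. Require a reproducible excess over empty vector, then reinject for fragmentation or compare with an authentic standard.
4. Prepare microsomes from any strain that still looks negative, and assay pinoxaden with NADPH, searching for all three products. Your tralkoxydim result shows that the enzymes function, but cultures can oxidize one herbicide while missing activity toward another. Microsomes also give false negatives, so a blank there would not cancel confirmed acid in cells.
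5. If the assays conflict, repeat them at the same dose and measure uptake before blaming permeability.
6. Collect medium at 1, 3 and 6 hours to look for a passing rise in alcohol. The acid prediction comes from a narrow range of conditions, which makes this worth checking. Also supply the alcohol to empty-vector yeast, where acid formation would show that the host can complete the conversion.

In the paper, present enzyme-dependent acid as support for aryl methyl hydroxylation. Avoid claiming that the P450 catalyzes every step or that barnyard grass mainly makes the acid. To compare specific activities, you will need microsomes with quantified P450.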